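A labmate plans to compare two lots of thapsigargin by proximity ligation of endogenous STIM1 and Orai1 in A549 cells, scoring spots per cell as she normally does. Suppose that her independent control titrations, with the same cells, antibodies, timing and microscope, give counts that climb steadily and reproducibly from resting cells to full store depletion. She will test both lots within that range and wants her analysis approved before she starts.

Scoring spots per cell is the standard analysis, and its weakness is that signals too close to resolve are recorded as one. With STIM1 and Orai1, store depletion can also leave the number of spots looking steady while their size increases. Laboratories get different results on this, so anyone using counts should check that they respond in their own system.

Her titrations are that check. The count climbs reproducibly across the whole range that she intends to study, under the conditions that she will use. A lot that depleted stores appreciably less would therefore give fewer spots at doses on the rising part of the curve. She can follow her normal procedure.

1. She should plate cells from one suspension and prepare matching dilution series of the two lots, staying within the range already covered.

2. Each run should include vehicle-treated cells and both single-antibody controls, with the same solvent concentration in every well.

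3. She should stimulate, fix and stain the samples together, keeping her established antibody dilutions and amplification time.

4. She should code the slides, choose fields by the nuclear stain, and take unsaturated images at her usual settings.

5. She should count spots per cell with the detection rules used for the titrations, applying them equally to both lots.

6. She should repeat the comparison on independent cultures and calculate a mean for each lot and dose in each run, treating runs as the replicates.

7. Finally, she should plot count against dose and compare the two curves, judging the difference and its uncertainty against a tolerance set beforehand.

Her controls already show that counting captures the response she cares about. I would approve the analysis as planned, with spots per cell as the readout.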